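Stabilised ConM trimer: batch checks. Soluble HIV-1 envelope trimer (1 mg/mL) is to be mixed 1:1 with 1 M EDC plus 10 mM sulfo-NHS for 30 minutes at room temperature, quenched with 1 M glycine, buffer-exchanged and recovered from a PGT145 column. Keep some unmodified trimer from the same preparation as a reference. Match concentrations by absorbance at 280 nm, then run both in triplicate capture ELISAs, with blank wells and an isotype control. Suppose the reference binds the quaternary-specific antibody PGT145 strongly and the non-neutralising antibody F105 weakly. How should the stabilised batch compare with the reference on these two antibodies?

EDC, assisted by sulfo-NHS, activates carboxyl groups so that they form amide bonds with nearby amines. It adds no spacer, so links form between groups that are already close together, often as salt bridges. The trimer is thereby fixed largely in the conformation it held during the reaction. PGT145 recognises the apex of the closed, assembled trimer, whereas F105 needs a CD4-binding-site surface that is exposed on open or misfolded envelope.

Could these new bonds deform the protein? To spoil the comparison, distortion would have to affect much of the recovered material. The reference profile shows that the starting trimer is mostly closed, and joining residues already in contact requires little movement. More decisively, the batch has been recovered on PGT145 itself. Molecules with a disrupted apex pass through that column, so such damage appears mainly as reduced yield and contributes little to an ELISA run at matched concentration.

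The stabilised batch should therefore bind PGT145 strongly, with a curve close to that of the reference. A modest shift from modification of surface residues is compatible with a good batch. F105 binding should be as weak as the reference or weaker, possibly near the isotype background, because cross-linking restricts transient opening and the column depletes non-native forms. Record strong PGT145 binding together with low F105 binding as a pass for retention of the closed, native-like trimer.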